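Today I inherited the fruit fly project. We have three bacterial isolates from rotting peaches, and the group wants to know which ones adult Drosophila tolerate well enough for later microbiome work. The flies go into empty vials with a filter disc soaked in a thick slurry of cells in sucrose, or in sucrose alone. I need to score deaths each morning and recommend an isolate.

Normally I would compare each isolate with the sucrose control, but only those control flies have anything clean to drink. Water restriction could shorten life unequally across isolates and make me reject a gentle one. I will add a separate sterile water wick for every treatment, keep matched vials without it, and compare how much median survival each isolate's flies gain. I will also plate guts, since water might lower bacterial intake. My concern comes from limited evidence in mosquitoes, so these paired vials will tell me whether it holds in flies.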